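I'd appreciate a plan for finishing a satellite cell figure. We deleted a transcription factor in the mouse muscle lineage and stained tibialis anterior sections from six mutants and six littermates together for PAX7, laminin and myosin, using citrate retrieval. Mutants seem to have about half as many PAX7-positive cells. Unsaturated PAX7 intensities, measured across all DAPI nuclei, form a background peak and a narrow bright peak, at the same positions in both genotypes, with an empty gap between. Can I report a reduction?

An immunostained cell is counted only when its signal clears the detection threshold, so a count depends on protein per cell as well as on cell number. This causes trouble when a mutation weakens the marker, as deleting its upstream regulators can. Positive cells then slide toward background, and a protocol that suits littermates overstates the loss. In that case, staining has to be optimized on mutant tissue.

Your intensity measurements show no such slide. You measured every nucleus, the mutant positives are as bright as the control positives, and nothing trails into the gap. Keep the citrate protocol and quantify in the ordinary way.

1. Have a colleague code the images to conceal genotype.
2. Choose sections from matching levels of the muscle, spaced so that no nucleus appears twice. Use whole cross-sections or fields chosen by a fixed sampling rule.
3. Put one threshold in the gap between the peaks and use it throughout.
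4. Score a satellite cell when PAX7 overlaps a DAPI nucleus lying beneath the laminin-stained basal lamina.
5. Divide by myosin-positive area. Also give cells per 100 fibers, since a change in fiber size can shift density by itself.
6. Combine sections into one value per mouse. Plot all twelve values and report the difference with its confidence interval, accounting for litter if the animals came from several.
7. Show the intensity distributions in their own panel, so that readers can assess brightness and number separately.

If the blinded counts bear out your first impression, state that mutant muscle has fewer PAX7-positive satellite cells. Whether they died, differentiated or were never produced is a separate biological question, but the slides you already have are adequate for this figure.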